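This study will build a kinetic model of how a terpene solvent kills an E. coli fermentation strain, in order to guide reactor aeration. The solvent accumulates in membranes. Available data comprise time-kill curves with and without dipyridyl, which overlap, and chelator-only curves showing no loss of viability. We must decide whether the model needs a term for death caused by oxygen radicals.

Overlapping curves will not justify dropping the term, since dipyridyl can intensify radical signal, DNA breaks and death during membrane stress despite being benign alone. Evidence for this is limited and mixed, so we will check our strain. Counts and hydroxyphenyl fluorescein signal will be measured with and without terpene at 0, 250 and 500 µM dipyridyl. We will drop the term only if co-treated cells still die at baseline fluorescence and chelator-free anaerobic killing matches aerobic killing. Otherwise, aeration predictions will be reported under both models.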